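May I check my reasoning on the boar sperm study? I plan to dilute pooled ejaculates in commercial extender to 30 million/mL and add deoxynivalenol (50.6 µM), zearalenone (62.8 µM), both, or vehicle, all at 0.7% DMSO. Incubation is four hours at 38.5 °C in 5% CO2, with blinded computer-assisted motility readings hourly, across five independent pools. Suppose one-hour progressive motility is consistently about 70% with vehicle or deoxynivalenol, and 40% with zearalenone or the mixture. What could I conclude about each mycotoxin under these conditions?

My first thought is that the solvent convention comes largely from cultured cells, which can repair and replace damaged components, whereas sperm have little such capacity. Could 0.7% DMSO, roughly 0.1 M, be slowing them? It is present equally in every arm, and vehicle sperm remain 70% progressive, so it cannot account for a 30-point gap. It would have to sensitise sperm strongly and specifically to zearalenone, which seems unlikely with controls this healthy. An extender-only tube would measure any small solvent cost, but the comparison does not depend on it.

Then I consider the extender, which is generally designed for storage near 17 °C in air. At 38.5 °C under CO2, its pH may shift and the sperm may tire or begin capacitating. That could matter by four hours, but all arms share these conditions, and the one-hour control shows no collapse.

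Finally, deoxynivalenol's familiar toxicity depends on cells needing ribosomal protein synthesis. Mature sperm do very little of that, so unchanged motility is biologically reasonable and says little about the testis. Zearalenone is lipophilic and can disturb membranes and mitochondria, on which swimming depends immediately, so a rapid effect is also plausible.

I would conclude that 62.8 µM zearalenone lowers progressive motility within an hour by about 30 percentage points, or roughly 43% of the control value, while 50.6 µM deoxynivalenol has no detectable effect at that time. The mixture's effect is explained by zearalenone alone, with no sign that deoxynivalenol enhances or opposes it, and 40% leaves room to have seen a further fall. The later readings will show whether deoxynivalenol acts more slowly. I would keep the claim to motility after direct exposure at these high concentrations, since it does not establish cell death, a mechanism or the effect of contaminated feed on fertility.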